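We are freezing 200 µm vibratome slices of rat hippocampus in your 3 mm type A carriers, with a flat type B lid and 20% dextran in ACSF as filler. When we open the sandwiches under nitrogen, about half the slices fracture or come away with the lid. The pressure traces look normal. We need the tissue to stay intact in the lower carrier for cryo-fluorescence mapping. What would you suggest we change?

We suggest coating the lid first, since the tissue is most likely sticking to bare metal. Apply 0.1 to 1% lecithin in chloroform to the clean, flat face and let it dry completely. A thin film of 1-hexadecene also works. Use unscratched lids and leave the lower carrier uncoated so that it retains the slice.

The next suspect is compression. A 200 µm slice has no clearance in the 200 µm recess, and vibratome slices often run thick. Check that the 100 µm side is facing down, then cut at 150 to 180 µm and punch pieces that lie clear of the wall. Fill until just level, avoiding bubbles, which can crack the sample despite a normal pressure trace.

Your failed sandwiches should distinguish these causes. Intact tissue on the lid suggests adhesion, tissue squeezed onto the rim indicates excess thickness, and cavities point to trapped air.

When opening, hold the lower carrier by its rim with precooled forceps and ease the lid off without levering, as flexing cracks the ice. Marking the lids beforehand helps with orientation.

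Try coated lids on about five slices at each thickness, plus a filler-only blank to check background fluorescence. If you must keep 200 µm slices, add a 50 µm spacer ring and recheck vitrification, since thicker samples freeze less reliably.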